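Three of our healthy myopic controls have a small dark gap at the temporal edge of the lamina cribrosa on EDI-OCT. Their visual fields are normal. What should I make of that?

Most likely these are real but clinically silent changes from myopia. Axial elongation and disc tilt stretch the temporal lamina, and small defects or separations there are well recognised in myopic eyes without glaucoma. With normal fields, they don't justify a diagnosis on their own.

The main alternative is shadowing from a vessel, pigment or the overhanging canal edge. Check the B-scans against the infrared image: a shadow runs along the beam and continues into deeper tissue, whereas a true gap has defined edges and persists on adjacent and radial scans. If unsure, rescan through a different part of the pupil, since a shadow should shift relative to the tissue. Also check that the gap isn't in the neighbouring sclera or choroid, suggesting a pit or intrachoroidal cavitation.

Occasionally, birefringent scleral collagen alters the light's polarisation and makes intact tissue appear as a near-vertical dark band, which also persists across scans. If yours look like that, see whether they fill in on polarisation-independent OCT, or record them as suspected defects with birefringence artefact not excluded.

Early glaucoma is less likely, but review pressure, disc photographs, and nerve fibre and macular ganglion cell maps for corresponding loss. Add a 10-2 field, because temporal defects can affect the papillomacular bundle and fall between 24-2 test points.

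If those are normal, keep all three as controls unless your protocol says otherwise, since excluding them would exaggerate the difference from patients. Record gap size, axial length and tilt, run the analysis with and without them, and repeat the imaging and fields in a year.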